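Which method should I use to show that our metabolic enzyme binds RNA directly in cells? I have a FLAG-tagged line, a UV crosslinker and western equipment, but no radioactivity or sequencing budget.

I'd do a CLIP-style FLAG pulldown and label the crosslinked RNA with biotin, which is the nonradioactive version of the PNK assay. UV only crosslinks molecules in direct contact, so a UV-dependent, RNase-sensitive signal at your enzyme's size is good evidence of binding in cells.

Irradiate 10 to 20 million cells per condition on ice at 254 nm and 400 mJ/cm², with the medium and lid removed. Lyse, treat with DNase, and digest with low or high RNase I, starting around 10 and 200 units per mL for five minutes at 37 °C. Capture on anti-FLAG magnetic beads for two hours and wash with 1 M NaCl and detergent. Dephosphorylate the RNA ends with T4 PNK, then ligate pCp-biotin overnight at 16 °C with T4 RNA ligase 1. Run a Bis-Tris gel, transfer to nitrocellulose and detect with streptavidin-HRP, avoiding milk because it contains biotin. Blot a portion for FLAG to confirm equal recovery.

You want a smear above the enzyme that collapses towards its size with high RNase and is much weaker or absent in both non-irradiated and untagged cells. Some nitrocellulose retains free RNA, so if the non-irradiated lane exceeds roughly a fifth of the irradiated signal despite thorough washing, try another membrane product. Include a known RNA-binding protein as a positive control, and a no-ligase sample to catch endogenously biotinylated proteins. Metabolic enzymes often crosslink weakly, so scale up before believing a negative. You can also try 100 µM 4-thiouridine overnight with 365 nm UV if you have the bulbs.

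The main trap is a co-purifying RNA-binding protein of similar size. To exclude it, heat the lysate in 1% SDS after digestion and dilute tenfold before the pulldown, which FLAG capture generally tolerates.

For independent confirmation, or a cheaper first look, use OOPS. Crosslinked complexes collect at the TRIzol interphase, and after three rounds of extraction you release the protein with RNase and blot for it. This also works for the endogenous enzyme, answering concerns about the tag. Oligo(dT) capture followed by a western is better if your claim is specifically about mRNA, but it misses non-polyadenylated partners.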